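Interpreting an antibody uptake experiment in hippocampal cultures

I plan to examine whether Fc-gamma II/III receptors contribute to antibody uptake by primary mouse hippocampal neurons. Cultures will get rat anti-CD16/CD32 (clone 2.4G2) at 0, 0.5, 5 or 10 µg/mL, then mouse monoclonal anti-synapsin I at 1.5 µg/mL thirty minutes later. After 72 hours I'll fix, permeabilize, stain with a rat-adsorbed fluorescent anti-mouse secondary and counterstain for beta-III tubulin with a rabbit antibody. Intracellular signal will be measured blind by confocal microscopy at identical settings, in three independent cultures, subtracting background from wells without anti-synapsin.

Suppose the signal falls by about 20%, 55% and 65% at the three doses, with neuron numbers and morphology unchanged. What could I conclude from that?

The measured signal should represent mouse anti-synapsin that accumulated inside neurons. The rat-adsorbed secondary should not appreciably detect the blocker, and cross-reaction would tend to add signal as the dose rose. Unchanged neuron numbers and morphology also argue against toxicity as the cause of the decline.

The main alternative is that any added IgG would compete for uptake, regardless of its target. The blocker is present at about 0.3, 3.3 and 6.7 times the anti-synapsin concentration, but the ratio matters only if a shared route approaches saturation. Fluid-phase uptake is not competitive in this way, and even 10 µg/mL, about 67 nM, adds little protein to typical neuronal medium, which contains far more albumin. Nonspecific adsorption sites are generally too abundant and weak to be more than half blocked at this level. A 20% fall at about 3 nM, with the effect flattening between 5 and 10 µg/mL, fits high-affinity receptor blockade much better. Generic competition is therefore unlikely to explain the result, although a matched rat IgG2b control at 10 µg/mL would test it directly.

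A narrower question is where the blocker acts. Any microglia in the cultures will also bind 2.4G2, so an indirect effect on neurons is possible. However, that would require a usually small population to govern most neuronal uptake without visibly changing the neurons, which is less plausible than direct blockade.

The reasonable conclusion is that Fc-gamma II/III receptors contribute substantially to anti-synapsin uptake in these cultures, with about two-thirds of the 72-hour intracellular accumulation sensitive to 2.4G2 at the highest dose. The experiment does not distinguish receptor II from III, and 65% is not an exact share of the entry rate, because accumulation also reflects retention and degradation. The remaining 35% could represent incomplete blockade or another route, such as fluid-phase endocytosis.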